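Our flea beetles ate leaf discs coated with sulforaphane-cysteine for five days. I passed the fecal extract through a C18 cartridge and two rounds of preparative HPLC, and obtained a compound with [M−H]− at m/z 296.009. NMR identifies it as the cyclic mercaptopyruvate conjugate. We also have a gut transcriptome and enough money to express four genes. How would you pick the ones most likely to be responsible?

The natural first move is to express the most abundant gut aminotransferases. That could waste all four slots, because your hydroxy compound also forms spontaneously from its 4-amino analogue during cartridge cleanup and preparative HPLC. The analogue keeps the cysteine nitrogen, which transamination would remove.

Start by injecting crude extract of fresh feces, with beetles on a precursor-free diet as controls. Look for m/z 295.025 eluting ahead of 296.009. Measure both again after each cleanup step. If the first falls as the second rises, your workup is making some of the product.

Next, feed conjugate prepared from [¹³C₃,¹⁵N]cysteine. The amino form should gain four daltons and the hydroxy form three. Both will be at nominal m/z 299, so assign them by retention time.

If ¹⁵N is retained, put enzymes such as L-amino acid oxidases first. No enzyme has been identified for this step, so test whether gut extracts need oxygen or a keto acid before ordering genes. Choose aminotransferases if a keto acid is required and neither fresh samples nor brief incubations contain the amino form.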